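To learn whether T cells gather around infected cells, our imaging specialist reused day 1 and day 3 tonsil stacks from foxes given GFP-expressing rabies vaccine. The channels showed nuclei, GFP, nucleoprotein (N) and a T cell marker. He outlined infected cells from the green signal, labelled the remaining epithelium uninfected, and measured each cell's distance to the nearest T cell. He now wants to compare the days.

Infected cells make both soluble GFP and N, which collects in inclusions and probably lasts longer. The signals overlap on day 1, but by day 3 some strongly N-positive cells are not green. His outlines therefore move infected cells into the uninfected group specifically on the later day.

He should select fields and outline cells by cytoplasmic N, thresholded against unvaccinated and secondary-only controls, then annotate GFP and recompute the distances. The size of this error is not established, so he should report how many cells change groups each day.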